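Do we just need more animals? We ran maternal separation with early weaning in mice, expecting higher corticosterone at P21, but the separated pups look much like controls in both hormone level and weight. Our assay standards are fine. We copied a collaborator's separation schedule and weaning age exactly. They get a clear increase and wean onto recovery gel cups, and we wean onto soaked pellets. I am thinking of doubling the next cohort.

The usual move is to assume a smaller version of the same effect and add animals, but on soaked pellets there may be almost no effect to find. Complete chow tends to keep weight and resting corticosterone near control values. Low-protein, vitamin-free gel alone lowers weight and raises corticosterone, so your collaborator's increase may partly reflect malnutrition. Your result does not mean the separation failed.

Get their gel's composition sheet, then decide what you want to model. For separation with adequate nutrition, keep the pellets and consider behavior or stress reactivity. To reproduce their rise, match their gel, amount, feeding window and chow access, agree on humane endpoints for poor growth, and report combined separation and nutritional stress.

The evidence covers only one strain at P21, so pilot each candidate diet against normally reared controls with several litters each. Then use about 16 × (SD/difference)² litters per group, with the SD of litter means, for 80% power at two-sided α = 0.05. If the difference is near zero, change the diet or outcome.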